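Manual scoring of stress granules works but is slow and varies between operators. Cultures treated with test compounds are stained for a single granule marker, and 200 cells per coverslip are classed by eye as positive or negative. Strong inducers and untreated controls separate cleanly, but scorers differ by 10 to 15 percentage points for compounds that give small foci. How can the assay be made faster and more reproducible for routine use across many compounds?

Replace scoring by eye with automated imaging and a fixed analysis pipeline. The disagreement most likely arises because each scorer has a different cutoff for small foci.

1. Move to 96-well imaging plates, with triplicate wells and consistent seeding. Include vehicle, maximal arsenite (0.5 mM, 45 minutes) and a weakly inducing dose on every plate.
2. Stain for nuclei, G3BP1 and a second marker such as eIF3b, scored separately, since small foci are not always stress granules. TIA1 and poly(A) won't settle this, as they also label other puncta.
3. Image at least 500 cells per well at preset positions, using autofocus and fixed exposures. A 40x objective helps with small foci.
4. In CellProfiler, segment the cytoplasm, enhance spots with a top-hat filter and apply fixed size and contrast limits.
5. Report granule number, area and the fraction of marker signal in granules per cell, which capture weak responses better than a yes or no call. Record cell counts to flag toxicity.
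6. Check detection against about 20 images scored blind by consensus, including the difficult compounds, then lock the settings. Aim for a Z′ above 0.5 and repeat on separate days.

Retest compounds whose foci lack eIF3b with cycloheximide (100 µg/ml, 30 minutes), which dissolves canonical granules, and record resistant or untested foci as stress-like granules.

Without an automated microscope, photograph coverslips in fields chosen on the nuclear channel and use the same pipeline. If scoring must stay manual, use coded images, a shared reference gallery and a written rule, such as at least three foci per cell.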